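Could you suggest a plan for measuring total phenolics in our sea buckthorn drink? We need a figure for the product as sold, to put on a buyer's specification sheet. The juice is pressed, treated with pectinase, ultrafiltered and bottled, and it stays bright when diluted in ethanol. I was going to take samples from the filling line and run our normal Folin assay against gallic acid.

Your normal assay is suitable. Preparation order becomes a concern with cloudy sea buckthorn juice, where clearing the extract ahead of the Folin reaction gives values some fifth to a third lower than filtering at the end. Your drink is ultrafiltered before bottling, however, so anything that process removes is also absent from what the buyer receives. The clear liquid is exactly what you should measure. Take your filling-line samples, dilute them into the standard range, react them in triplicate with the usual blanks, and report gallic acid equivalents from the readings at 760 nm.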